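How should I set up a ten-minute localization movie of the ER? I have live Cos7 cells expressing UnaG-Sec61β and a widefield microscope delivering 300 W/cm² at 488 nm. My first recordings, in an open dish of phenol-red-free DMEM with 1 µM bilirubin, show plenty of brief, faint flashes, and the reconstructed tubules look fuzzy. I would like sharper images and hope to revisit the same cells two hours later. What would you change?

Add an oxygen scavenger and keep supplying bilirubin. An open dish seems sensible because UnaG switches off by photo-oxidation and cells need oxygen. However, air makes off-switching about five times faster, costing photons, and prolonged illumination at your intensity freezes unprotected cells. With scavenger, blinking continues and each event yields more light.

Prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8, which counters the acid generated by the enzyme. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Use a generous volume, keep 300 W/cm², and try exposures just above 150 ms. If spots overlap, lower the bilirubin. Restore growth medium afterwards.

This mixture also protects the cells, probably by reducing reactive oxygen species. Expect Cos7 cells to survive beyond three hours after up to 15 minutes of this light, although survival does not establish normal physiology. Compare photon counts with and without scavenger, and follow intracellular movement, shape and viability staining in illuminated and unilluminated cells.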